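Counting deaths among brain cells with synuclein deposits begins with finding the deposits, usually by a phosphorylation stain. In mice with fluorescently tagged synuclein, however, some deposits lack that mark, often in dying cells. Nobody knows why. Whenever a marker goes missing around death, dying cells are underrepresented among the positives.

**Exercise**

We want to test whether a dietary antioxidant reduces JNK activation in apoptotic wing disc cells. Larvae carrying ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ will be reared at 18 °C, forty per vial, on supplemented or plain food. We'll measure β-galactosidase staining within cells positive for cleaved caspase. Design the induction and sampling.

**Solution**

Like the phosphorylation mark, puc-lacZ is needed in exactly the cells least likely to display it. After a 16 h pulse and recovery it is depleted in dying cells, probably by death itself. Both diets could then read low, concealing real inhibition. Deposits can be found by shape instead, but shape can't reveal JNK activity, so our remedy lies in timing.

Give both groups 6 h at 30 °C, then 6 h at 18 °C before dissection. The wait is necessary because this reporter rises hours later than caspase activity. Include shifted larvae without hid on each diet. Before comparing foods, confirm that plain-fed larvae show induction in both dying and surviving cells. If only survivors stain, shorten the pulse for both groups.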